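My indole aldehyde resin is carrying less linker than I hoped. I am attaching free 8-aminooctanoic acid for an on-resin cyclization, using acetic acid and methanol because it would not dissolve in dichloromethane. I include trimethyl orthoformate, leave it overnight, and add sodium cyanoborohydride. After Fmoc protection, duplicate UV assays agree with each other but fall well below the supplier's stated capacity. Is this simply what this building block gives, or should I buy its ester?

Try swapping the orthoformate for 3 Å molecular sieves before buying anything. It is easy to blame the acetic acid for protonating your amine, but that solvent is workable. Within it, sieves can deliver around three times the loading, for reasons that remain uncertain.

For each 150 mg of resin, dissolve 20 equivalents of linker fully in 7.5 mL of glacial acetic acid. Pour that onto the resin plus 5 g of beaded sieves in 5 mL of dry methanol, and shake horizontally at 37 °C for 18 hours. Decant the resin, flushing the sieves with the same supernatant. Then stir the sieve-free suspension with 30 equivalents of NaBH3CN in 2.5 mL of dry methanol for 18 hours at room temperature. Keep it vented in the hood for hydrogen and HCN, and segregate the cyanide waste.

Rinse off the dust with methanol and dry thoroughly, or the extra mass will depress your result. Then repeat your Fmoc protection and assay. The expected gain rests on little evidence, so judge it against your existing batch.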